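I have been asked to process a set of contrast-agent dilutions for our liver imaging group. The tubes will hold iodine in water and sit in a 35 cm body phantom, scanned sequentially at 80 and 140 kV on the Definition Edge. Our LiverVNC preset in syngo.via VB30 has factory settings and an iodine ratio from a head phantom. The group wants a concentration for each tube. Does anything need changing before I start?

A phantom this large makes me think of the trouble with calcium. LiverVNC's beam-hardening correction makes a size adjustment meant for iodine, so abdominal calcium reads about a fifth low in sequential scans. That job would need the correction off and a ratio measured for the size and technique.

My tubes contain iodine, though, and the scans are sequential. The correction was designed for this material, and my head-derived ratio is the starting point it expects. I will leave it on, keep the preset and read off the concentrations as usual.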